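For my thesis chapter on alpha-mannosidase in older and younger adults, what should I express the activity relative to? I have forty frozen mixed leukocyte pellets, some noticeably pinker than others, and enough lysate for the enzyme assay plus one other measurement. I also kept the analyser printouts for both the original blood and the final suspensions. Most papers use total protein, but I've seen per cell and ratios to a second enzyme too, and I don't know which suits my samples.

Express it per cell, as nmol/hour per million leukocytes, using the final suspension's total count and the volume you pelleted. The pink is haemoglobin, which would inflate total protein and make those samples look falsely low. A second enzyme is a risky denominator because it may change with age too.

Spend the spare lysate on a fluorescent DNA assay such as PicoGreen, sampled before clarifying and well diluted. Red cells add essentially no DNA, so it checks for losses after counting and can replace the counts if pellet volumes are uncertain.

Include neutrophil percentage as a covariate, since activity differs between cell types and the mix can shift with age. If your analyser classifies by peroxidase, as the ADVIA 120 does, use the original blood's percentage, because neutrophils release peroxidase during isolation and some then read as monocytes. This assumes equal recovery of cell types, so check it against the suspension's baso channel polymorphonuclear fraction (roughly neutrophils plus eosinophils).

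Haemoglobin also dampens 4-MU fluorescence, so if that's your readout, spike standard into a pink and a pale stopped reaction to check.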